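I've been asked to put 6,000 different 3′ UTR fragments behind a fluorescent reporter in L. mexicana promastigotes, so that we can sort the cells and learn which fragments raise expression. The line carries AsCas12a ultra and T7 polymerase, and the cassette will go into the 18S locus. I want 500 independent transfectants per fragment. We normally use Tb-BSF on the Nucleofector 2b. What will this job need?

That's three million integrants, which would mean many Tb-BSF transfections even with cutting. In these cells, Lonza's Basic Parasite kit protocol yields about 20-fold more per cell, roughly 1%, so I need around three cuvettes.

Each kit cuvette gets 10⁸ cells in 100 µL of kit reagent, plus 20 µL of water holding 10 µg of linear donor and 10 µg of T7-driven crRNA-4 template. I'll pulse once on X-001. I'll measure one cuvette's yield by immediate limiting dilution, scale from that, and sequence the pool to check representation.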